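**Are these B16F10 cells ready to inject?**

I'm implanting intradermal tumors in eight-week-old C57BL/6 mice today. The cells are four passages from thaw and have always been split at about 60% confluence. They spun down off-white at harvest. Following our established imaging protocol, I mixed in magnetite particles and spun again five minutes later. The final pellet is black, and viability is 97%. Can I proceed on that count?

Yes, go ahead as you normally would.

A black B16F10 pellet is a reason to start a new vial when the cells have darkened during culture. That typically happens at 80–100% confluence, where they become dendritic and lose some tumor-forming ability while still scoring well with trypan blue. In that situation, a good count would not clear them.

Your cells, though, were off-white five minutes before the last spin, and then you added magnetite, which is black and sediments with them. Cells cannot build up that much melanin in minutes. The harvest pellet already showed you their condition, and it fits their history of early splits. A new thaw would gain you nothing.

Your 97% meets the usual 95% requirement. Put the tube on ice, resuspend evenly before loading the syringe, and give each mouse 2 × 10^5 viable cells within the hour. Use animals whose shaved skin is pink, make sure the bleb shifts when you pull the skin, and take your routine measurements on day 4.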